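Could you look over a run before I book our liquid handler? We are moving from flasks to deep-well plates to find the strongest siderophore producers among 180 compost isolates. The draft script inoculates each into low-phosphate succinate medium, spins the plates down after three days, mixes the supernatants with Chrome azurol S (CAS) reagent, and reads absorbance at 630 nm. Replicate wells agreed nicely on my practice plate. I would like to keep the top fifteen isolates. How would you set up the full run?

The most important change is to give every isolate more than one carbon source. A strong producer can make almost nothing on succinate, while another can be negative on glucose. Replicate wells will agree in either case, so they cannot warn you that you are discarding a good strain.

1. Preculture in rich medium, wash the cells three times in saline, and inoculate M9-type medium with no added iron.
2. Stamp each layout into a 20 mM glucose plate and a separate succinate plate. Succinate at 30 mM matches the carbon supplied. Add a 5 mM benzoate plate if the shaker has room.
3. Before the full run, grow several isolates at both full phosphate, about 70 mM, and one-tenth strength. Record biomass and final pH, and keep full strength if it yields more. Phosphate disturbs CAS, but cutting it weakens buffering and can cost some strains over half their titer.
4. Schedule harvests on days 3, 5, and 9 to catch late starters and early peaks.
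5. Have the robot dilute full-phosphate supernatants and medium blanks fivefold in water, and further for wells outside the linear range. Make desferrioxamine B standards in equally diluted medium. Confirm that diluted medium reads like water with the reagent. If dilution hides weak producers, use low phosphate.
6. Add reagent and read at 630 nm once the color is stable. Calculate (blank − sample)/blank, convert with the standard curve, and multiply by the dilution factor.
7. Sort isolates by their highest titer from any plate and day. These values are semiquantitative, so keep near ties for fifteenth place.
8. Spot everything on CAS agar too. Try another medium for isolates that grow poorly in liquid or form a halo despite negative wells.

For your finalists, see whether 0.2–1% iron-free casamino acids raises the yield. No recipe is established as best for all strains.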